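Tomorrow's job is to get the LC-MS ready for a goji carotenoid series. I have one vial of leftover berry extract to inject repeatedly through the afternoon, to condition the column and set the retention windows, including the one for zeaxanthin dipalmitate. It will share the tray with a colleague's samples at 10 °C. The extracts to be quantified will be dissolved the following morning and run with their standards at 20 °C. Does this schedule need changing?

A peak area stands for an amount only if the signal survives the wait before injection. For zeaxanthin dipalmitate in goji extract, that fails at 10 °C, where about a tenth goes missing with each passing hour. At 20 °C the signal is steady. If I were quantifying berries or building a calibration tomorrow afternoon, I would need the tray at 20 °C.

What will I actually take from that vial, though? It will pass some matrix through the column and show me when the peaks elute. The ester peak will get smaller as the afternoon goes on, but it is abundant in goji, and a smaller peak still gives me its retention time. No reported amount depends on its area.

The samples and standards that supply my numbers will be run the next day at 20 °C, without ever sitting in the chilled tray. That gives me no reason to disturb my colleague's setting or to arrange a temperature comparison. I will name the injections as conditioning runs, set my windows from them and keep the schedule as it stands.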